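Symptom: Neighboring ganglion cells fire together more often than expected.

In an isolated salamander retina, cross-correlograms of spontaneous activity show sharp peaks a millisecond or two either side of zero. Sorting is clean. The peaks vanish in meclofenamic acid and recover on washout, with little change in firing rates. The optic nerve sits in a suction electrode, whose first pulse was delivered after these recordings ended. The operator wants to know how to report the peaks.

Report the peaks as evidence of gap-junction coupling, and quantify them as usual. Subtract the coincidences expected from the firing rates, then compare peak area per spike before, during and after the drug.

Extra firing becomes doubtful evidence of coupling when it follows a shock to the whole nerve, which may briefly change the cells' own excitability. Here, every analyzed spike came before the first pulse, so stimulation cannot have contributed. These are natural correlations, and their timing and reversible blockade support the ordinary reading. No controls for shock effects are needed.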